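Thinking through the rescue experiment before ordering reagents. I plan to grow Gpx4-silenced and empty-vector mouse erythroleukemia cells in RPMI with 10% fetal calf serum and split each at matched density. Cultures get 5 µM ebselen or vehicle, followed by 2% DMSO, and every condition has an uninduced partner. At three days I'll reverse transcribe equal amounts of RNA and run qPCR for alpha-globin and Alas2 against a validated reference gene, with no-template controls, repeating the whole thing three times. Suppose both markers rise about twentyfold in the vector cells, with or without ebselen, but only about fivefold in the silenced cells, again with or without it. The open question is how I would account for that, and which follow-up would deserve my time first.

Ebselen mimics glutathione peroxidase, so it can replace peroxide removal but not other functions of the Gpx4 protein. Could it be killing the cells? At 5 µM in 10% serum, much is albumin-bound, and treated vector cells still induce twentyfold, so toxicity is an unlikely explanation.

The silenced cells therefore have a roughly fourfold induction defect that ebselen doesn't correct. That suggests a role for Gpx4 beyond general peroxide removal, although a failed chemical rescue can't prove it. I'll first re-express siRNA-resistant Gpx4, comparing wild type with a catalytically inactive mutant at similar protein levels. Rescue by both would indicate a noncatalytic role, by wild type alone a need for its own catalysis, and by neither an off-target or clonal effect.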